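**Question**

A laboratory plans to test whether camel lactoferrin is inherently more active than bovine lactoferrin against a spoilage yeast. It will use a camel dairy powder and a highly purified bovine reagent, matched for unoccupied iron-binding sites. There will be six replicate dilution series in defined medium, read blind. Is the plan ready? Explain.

**Model answer**

Each side of a biological comparison is represented by a single manufactured product. Processing leaves unlisted differences, which replication faithfully repeats and which then pass for biology. Two wheat wholemeals can similarly appear to differ in digestion-resistant starch merely because they were assayed with different lots of an identically labelled enzyme.

Here animal species is tied to manufacturing route. If the camel powder contains more fragments, it may win for that reason and be declared the better protein. This is only a suspicion for camel material. Among bovine products, however, limited evidence puts intact protein about 16-fold behind fragment-rich powder even after iron depletion, probably because of the fragments.

Matching empty sites therefore doesn't make the plan ready. Nor would showing that activity survives dialysis and yields to iron, since fragment-rich bovine powder does both. Obtain independent products for each species, and profile them by SDS-PAGE at 2 and 100 μg per lane. Test untreated, depleted and loaded portions together after remeasuring protein. Claim a species difference only if it persists between depleted products with similar fragment profiles.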